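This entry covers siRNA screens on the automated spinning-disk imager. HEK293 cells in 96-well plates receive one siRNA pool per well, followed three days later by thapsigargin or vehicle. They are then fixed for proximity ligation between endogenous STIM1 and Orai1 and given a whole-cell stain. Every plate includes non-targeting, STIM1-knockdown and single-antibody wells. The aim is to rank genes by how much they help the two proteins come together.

Most people would first run the imager's spot finder and rank wells by spots per cell. However, store depletion concentrates these proteins at ER-plasma membrane junctions, and spots may grow while their number holds steady. A ranking by count could then miss real hits. Counts do rise in some labs, and the reason for the disagreement is untested, so begin with pilot plates.

1. Give compared wells identical amplification times, because amplification itself changes spot size.
2. Image without saturation, with several pixels across the smallest spot, so that size and brightness are measurable. Keep plane selection or projection constant, since projections can fuse spots from different depths.
3. Outline cells from the whole-cell stain, so that boundaries are independent of the signal, and subtract background.
4. Set one threshold per experiment from single-antibody wells, confirming that vehicle spots survive. Automatic thresholds for each image would distort area.
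5. Run Fiji's Analyze Particles per cell with a minimum size to reject noise. Omit watershed, circularity filters and tight size ceilings, which split or discard enlarged spots.
6. Export count, total area and integrated intensity, since any may carry the response. Mean spot area, in µm², is total area divided by count, and is undefined for empty cells.
7. Fix the primary readout before screening. This is the decisive step. Choose the measure that most reproducibly separates thapsigargin from vehicle in non-targeting wells, and confirm that STIM1 knockdown suppresses it. Count is acceptable if it performs best.
8. Calculate the thapsigargin response for each siRNA, then compare responses across independent runs, because baselines may differ.
9. Check that area and intensity agree and that hits survive modest threshold shifts. Follow up with calcium entry measurements, because area is only a relative index of proximity and does not give a number of complexes.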